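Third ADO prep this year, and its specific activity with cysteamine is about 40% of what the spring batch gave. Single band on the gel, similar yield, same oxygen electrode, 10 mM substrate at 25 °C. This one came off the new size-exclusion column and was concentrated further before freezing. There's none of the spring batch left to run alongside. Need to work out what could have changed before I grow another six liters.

My best bet is that less of this batch contains active Fe(II). ADO can lose iron during size exclusion, and the iron can oxidize during a long concentration, neither of which shows on a gel. Check whether the new column or its buffer saw any EDTA.

Incubate an aliquot on ice for 15 minutes with one or two equivalents of fresh ferrous ammonium sulfate and 1 mM ascorbate. Assay it beside untreated enzyme, with matching enzyme-free blanks, because iron and thiols consume oxygen themselves. If activity returns, reconstitute what you need and desalt it.

Next most likely is aggregation from the extra concentration. Spin a thawed aliquot hard, remeasure A280, and rerun some on the column. If you see a void peak, recover the main peak and freeze at the spring concentration with 10% glycerol. Measure A280 on a dilution, since an overestimated stock would also lower specific activity.

The assay could also have drifted since spring, so use fresh cysteamine, check the pH after adding it, and recalibrate the electrode. Match the final glycerol content too, since concentrated glycerol activates mouse ADO, though a few percent carried over from the stock wouldn't explain your gap.

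If nothing helps, get iron, nickel and zinc measured by ICP-MS, as added iron may not displace a wrong metal. Hold off on six liters and grow one, adding about 100 µM ferrous iron at induction and measuring specific activity before and after the column, concentration and freezing.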